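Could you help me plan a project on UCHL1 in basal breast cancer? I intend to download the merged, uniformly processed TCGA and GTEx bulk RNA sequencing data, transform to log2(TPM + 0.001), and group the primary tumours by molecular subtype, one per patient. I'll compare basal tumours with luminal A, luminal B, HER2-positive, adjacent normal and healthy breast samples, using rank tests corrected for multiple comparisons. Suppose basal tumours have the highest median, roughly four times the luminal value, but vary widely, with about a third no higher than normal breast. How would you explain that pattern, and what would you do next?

A bulk measurement reflects both which cells are present and how much each expresses, so the first question is whether basal tumours simply contain more UCHL1-positive non-cancer cells. Nerves and some fibroblasts express the gene, and basal tumours often carry more lymphocytes. However, a purely stromal explanation would require roughly four times as much contribution from those cells as in luminal tumours. Most lymphocytes express little UCHL1, and luminal tumours also have abundant stroma. Since several basal breast cancer cell lines express it strongly without any stroma, composition probably adds scatter without creating the main difference.

The normal references deserve more caution. Uniform processing removes pipeline differences, but it does not cancel the differences between post-mortem GTEx tissue and surgical TCGA tissue, or between fatty normal breast and epithelium-rich tumour. These could move the normal baseline enough to change which tumours count as elevated, making "about a third" approximate. They cannot explain the basal versus luminal contrast, which lies within TCGA.

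The likeliest explanation is that cancer cells express UCHL1 strongly in a large subset of basal tumours and weakly in the rest. Basal cancers are heterogeneous, and UCHL1 can be silenced by promoter methylation, so differences in lineage and epigenetic state are plausible causes of the spread. The next step is to check whether the basal values form two groups or a continuum, and relate them to methylation, copy number and basal markers, with tumour purity as a covariate. The association can then be replicated in METABRIC and localised using single-cell data and tissue staining. That staining needs an antibody against PGP9.5, the UCHL1 protein, because the antibody clone named UCHL1 recognises CD45RO. Knockdown and rescue in high-expressing basal lines would then test whether the protein matters functionally.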